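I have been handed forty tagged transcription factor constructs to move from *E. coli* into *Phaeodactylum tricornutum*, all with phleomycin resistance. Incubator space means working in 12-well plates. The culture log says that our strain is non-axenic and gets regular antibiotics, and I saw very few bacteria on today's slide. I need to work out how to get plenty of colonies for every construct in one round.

Most people would first grow the diatoms on plain ½×L1 and save LB for mating, to avoid feeding the bacteria. That would cost me twice over. Growth with 5% LB gives something like double the cells, and double the exconjugants cell for cell, even with a light bacterial load like ours. Those estimates rest on one strain grown for four days, so I will check a construct with equal numbers of cells from each medium.

I will start with the maps. CEN6 and ARSH4 must sit together, preferably retaining just the neighbouring 100–300 bp of HIS3.

The wells get LB agar from the outset. I will autoclave 10 g agar in 450 mL water, then add 500 mL sterile L1 and 50 mL LB at 50°C. I can seed 4 × 10⁷ diatoms per well the day before mating, or halve that for each extra day. I will allow four days at 18°C under lights, which means seeding 5 × 10⁶, and examine a spare well microscopically for bacterial overgrowth.

Once the donors reach an OD600 of 0.8–1.0, I will concentrate them a hundredfold, overlay 50 µL per well, and let the surface dry. The plates then spend 90 minutes at 30°C in the dark and two days back under growth conditions. Shorter recovery loses colonies, and possible siblings matter little for individual constructs. Next I will spread each well's cells on ½×L1 agar with 20 µg/mL phleomycin and wait 7–10 days, expecting roughly 150–250 colonies per well.

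I need a no-donor well and one with a vector lacking the maintenance region, which should be down at least a hundredfold. After passaging my picks, I will test for surviving donors on LB at 37°C and verify the episomes by transforming extracted DNA into *E. coli*.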